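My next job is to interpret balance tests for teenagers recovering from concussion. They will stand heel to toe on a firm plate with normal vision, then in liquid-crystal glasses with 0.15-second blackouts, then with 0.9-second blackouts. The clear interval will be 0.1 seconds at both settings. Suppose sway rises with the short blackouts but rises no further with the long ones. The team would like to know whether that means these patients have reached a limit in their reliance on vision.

The usual reading takes blackout length as a dose and a plateau as a limit in the patient, but that assumes the second condition is harder. In young adults on one leg on a firm surface, longer blackouts can fail to add sway even without injury. For concussed teenagers in this stance, I have to treat that as a risk and check it.

I get occlusion from opaque / (clear + opaque) and frequency from 1 / (clear + opaque). Our conditions are 60% at 4 Hz and 90% at 1 Hz, so I must report two changes. Whether flicker matters is unknown, and practice might be masking the second condition's difficulty.

I will ask for a pilot in both orders, if their clinician considers it safe, with eyes-open and eyes-closed trials. I will compare failures and percent change in sway velocity from normal vision, keeping settings as categories. If the first is always worse, we need familiarization.

For now, I would report no detected difference between settings and claim no limit in visual reliance.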